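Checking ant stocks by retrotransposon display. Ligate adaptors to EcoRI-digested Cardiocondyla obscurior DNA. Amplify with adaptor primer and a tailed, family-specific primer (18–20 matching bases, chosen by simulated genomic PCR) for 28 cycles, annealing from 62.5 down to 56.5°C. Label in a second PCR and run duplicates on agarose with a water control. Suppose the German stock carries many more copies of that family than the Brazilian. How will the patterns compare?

Each band should come from an element's end joined to the nearest flanking EcoRI site, so extra copies at new positions should give extra fragment sizes. I need to ask what else differs between the stocks.

Primer fit could differ, since a primer chosen against one assembly might miss diverged copies in the other stock. To erase a large excess, though, most German copies would need disabling mismatches. Within one species, a recently expanded family should have very similar copies, so I think that unlikely. Variation in EcoRI sites will shift a few bands, and distant sites will hide some insertions, but neither should consistently favour one stock.

What doesn't cancel is competition within each tube. After two PCRs, both reactions may approach a similar total yield, with the German product divided among more fragments. Its individual bands could therefore be fainter, and similar sizes will merge on agarose. That compresses the difference without reversing it.

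I expect the German stock to show a denser pattern with more bands, possibly merging into a smear, and the Brazilian a sparser one, with some bands shared. Duplicates should match, and the water control should lack these bands. I would read this as a qualitative difference, without converting band count or brightness into copy number.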